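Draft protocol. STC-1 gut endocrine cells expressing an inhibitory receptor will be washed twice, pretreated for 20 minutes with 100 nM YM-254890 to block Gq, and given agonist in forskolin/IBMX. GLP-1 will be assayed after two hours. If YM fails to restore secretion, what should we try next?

Comments. Recovery under a blocker is a net measurement, and a second action in the opposite direction can erase it. In airway tissue, the transport blocker S0859 briefly raises the current it should lower, probably through chloride channels, masking early inhibition.

Your rescue could be masked too, wrongly excluding Gq. In GLUTag cells, even 100 nM YM depresses forskolin/IBMX-evoked secretion, whereas the response to the phorbol ester PMA is spared. STC-1 cells may behave likewise, so check before raising the dose.

1. Without agonist, test forskolin/IBMX, 300 nM PMA and 50 mM KCl, each with and without YM.
2. Choose a spared stimulus, trying PMA first, and confirm that the agonist still inhibits release.
3. Repeat the rescue, comparing each agonist group with its own stimulus-only control.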